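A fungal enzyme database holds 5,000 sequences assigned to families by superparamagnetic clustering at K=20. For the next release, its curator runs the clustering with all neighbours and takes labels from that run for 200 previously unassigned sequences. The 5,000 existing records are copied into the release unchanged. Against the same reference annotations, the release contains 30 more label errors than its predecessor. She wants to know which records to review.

**1. When would blaming the additions be misleading?**

It can mislead when results from a much larger K replace earlier assignments. Established clusters gain edges too, and their members may then supply most of the extra errors.

**2. Could that explain this increase?**

No. The existing records were copied unchanged and scored against the same reference, so their error count is identical.

**3. What should the curator do?**

She should attribute all 30 extra errors to the 200 additions, review those records as usual, and decide whether they meet the database's standard.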